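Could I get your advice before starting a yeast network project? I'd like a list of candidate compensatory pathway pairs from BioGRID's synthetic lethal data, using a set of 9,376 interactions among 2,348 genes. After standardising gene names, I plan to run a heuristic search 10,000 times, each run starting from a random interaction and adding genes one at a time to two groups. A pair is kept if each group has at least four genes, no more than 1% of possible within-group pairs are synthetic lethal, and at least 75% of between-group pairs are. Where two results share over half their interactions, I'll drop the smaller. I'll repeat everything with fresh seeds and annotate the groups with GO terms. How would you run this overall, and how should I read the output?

My first question is whether 75% is too easy to reach. Only about 0.34% of possible pairs interact, while even a four-by-four result needs 12 of 16 cross-links and none within either group. Heavily screened hubs exceed that background and could produce some minimal results by chance, but this becomes rapidly harder as groups grow. I would keep the threshold, since tightening it would lose real pairs through missing data.

I also notice that the two criteria rest on different evidence: a link was observed, whereas an absent link may never have been tested. That weakens the within-group evidence, but leaves the dense cross-links intact, which is enough for a candidate list.

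I would run it as planned, first collapsing reciprocal and duplicate records, and check that fresh seeds recover largely the same pairs. Running the same search on degree-preserving shuffled networks will help rank the smallest results. For GO enrichment, I would use the 2,348 genes as background. I would read each pair as two gene sets that may buffer one another, giving priority to large, recurrent, functionally coherent pairs. A group need not be exactly one pathway, and a missing pair may simply reflect sparse screening.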